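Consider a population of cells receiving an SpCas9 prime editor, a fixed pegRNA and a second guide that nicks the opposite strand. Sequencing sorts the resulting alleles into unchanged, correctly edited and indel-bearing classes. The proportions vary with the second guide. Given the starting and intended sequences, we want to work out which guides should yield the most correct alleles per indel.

Correct alleles increase when the second nick prompts repair to copy the edited strand. Indels increase when both strands are nicked at once. The second nick should therefore wait for the edit, which happens if its target exists only afterward. This is the PE3b design.

It follows that the protospacer or PAM must overlap the edit. Few positions qualify, and often none has NGG. However, SpCas9 also recognizes NAG weakly, and admitting it roughly doubles the candidates. Even an inefficient nick can bias repair usefully.

So write out the edited allele and list 20-base protospacers followed by NGG or NAG on the strand opposite the pegRNA protospacer. Retain those with a newly created PAM or an altered protospacer, preferably altered within ten bases of the PAM, where mismatches matter most. Since the protection comes from timing, impose no minimum nick spacing. Test these before NGG guides that recognize both alleles.

This reasoning cannot guarantee activity, and NAG evidence is slight. Accept a guide only if replicates show acceptable indels and more correct alleles than the pegRNA alone produces.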